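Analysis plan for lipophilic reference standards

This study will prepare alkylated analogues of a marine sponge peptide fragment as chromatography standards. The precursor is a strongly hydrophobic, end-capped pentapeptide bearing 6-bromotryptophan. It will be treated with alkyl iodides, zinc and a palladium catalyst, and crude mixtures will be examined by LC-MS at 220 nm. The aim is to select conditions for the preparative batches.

Solvent will be the first variable assessed, because poor dissolution in the customary neat DMF is associated with low conversion and extensive debromination. We will record dissolution at working concentration and run small couplings in 3:2 and 3:1 DMF/DMSO with equal iodide loadings. DMSO will remain the minor component, as it aids dissolution but is less effective alone. Both ratios will be tested because evidence for either is limited. Product, residual bromide and debrominated peptide will be integrated separately, and the mixture giving the highest product share will be adopted.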